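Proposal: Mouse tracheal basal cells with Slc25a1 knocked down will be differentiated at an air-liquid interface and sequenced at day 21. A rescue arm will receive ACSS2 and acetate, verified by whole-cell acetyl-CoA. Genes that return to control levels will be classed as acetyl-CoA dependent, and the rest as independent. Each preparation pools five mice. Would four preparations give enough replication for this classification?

Review: Replication comes later, because the classification treats supply through a second enzyme as equal to supply through the first. Where two pathways yield one molecule, they probably can serve different consumers, and a bulk measurement won't reveal which consumer is being served.

Your ciliary genes may need acetyl-CoA that ACLY makes from citrate. If so, they would stay low in the acetate arm and be labelled independent, and more mice would only make that mistake look more certain. In human airway basal cells with this knockdown, ACSS2 raises total acetyl-CoA but, with acetate, makes ciliated differentiation worse. Restoring citrate through a transporter helps in part. For mouse cells this is a suspicion, since acetate does restore histone acetylation in some other cell types.

Run a pilot before fixing the number. Vary ACSS2 and acetate independently in control and knockdown cells, which will also expose any harm from the bypass itself. Alongside, test cells with and without citrate, expressing SLC13A5 if they lack it and confirming uptake. Score ciliated area and Foxj1 mRNA at day 21. Then size the sequencing around an arm that restores cilia, allowing for a partial effect, and label unrecovered genes only as not rescued by that route.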